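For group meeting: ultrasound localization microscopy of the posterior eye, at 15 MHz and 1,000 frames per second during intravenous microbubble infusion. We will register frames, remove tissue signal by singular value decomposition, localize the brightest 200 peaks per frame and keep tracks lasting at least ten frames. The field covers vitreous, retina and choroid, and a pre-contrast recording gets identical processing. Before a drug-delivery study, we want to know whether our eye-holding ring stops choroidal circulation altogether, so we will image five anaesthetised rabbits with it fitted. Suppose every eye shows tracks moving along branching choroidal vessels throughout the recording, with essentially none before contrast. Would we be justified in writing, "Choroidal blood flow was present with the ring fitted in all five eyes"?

The first thing I'd wonder about is taking the brightest 200 peaks, because that gives you 200 localizations even when there's only noise. Ten frames is just 10 ms, too, so a few chance tracks could get through. But the pre-contrast recording faces the same rules and gives essentially none, and noise wouldn't arrange itself into movement along branching vessels.

Registration and the singular value filter could turn eye motion into apparent movement, though again that should show up before contrast. What about stationary bubbles being rocked by that motion? They would shift together with the tissue, rather than travel along separate branches. The filter also removes slow bubbles, but that would hide flow, so it can't explain a positive result.

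Then there are the bubbles themselves, which ultrasound can push as well as image. That push is mainly along the beam, and it wouldn't keep delivering intravenous bubbles through a branching network for the whole recording if the blood were stagnant. They're also too large to diffuse out of vessels and mimic circulation.

Could we be looking at retinal flow? The wavelength is about 0.1 mm, so neighbouring layers deserve a thought. But rabbit retinal vessels are largely confined to the medullary rays, on the vitreous side, and your field includes the vitreous and retina for orientation. They wouldn't account for a branching network at choroidal depth.

Finally, the ring could raise ocular pressure and anaesthesia could alter perfusion, while the fixed peak count could make reduced flow look deceptively healthy. That would matter if you were claiming normal flow. You're only asking whether it stops altogether, and sustained bubble transit answers that without a ring-free comparison. Your wording also stays within the five eyes examined.

So yes, go ahead as planned, and with that result, write the sentence as it stands.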